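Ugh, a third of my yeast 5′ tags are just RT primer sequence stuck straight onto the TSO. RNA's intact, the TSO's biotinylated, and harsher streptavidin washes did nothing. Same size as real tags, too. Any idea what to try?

Most likely, reverse transcriptase is switching from RT primer sequence straight onto the TSO. That product carries biotin, so washing can't remove it.

1. If your oligo(dT) primer is unmodified, reorder it with 5′ biotin-TEG, which may hinder switching at its 5′ end. Captured poly(A) ends shouldn't amplify, provided your final PCR uses a handle unique to the TSO. The size of the benefit is uncertain, so compare junk fractions with both primers on the same RNA.
2. Titrate the RT primer down fivefold and tenfold. If you use random primers, which can also prime on the TSO itself, try anchored oligo(dT).
3. Size-select the cDNA before cutting tags, while the junk is still shorter. Two 0.7× SPRI cleanups should remove most of it, and may rescue saved cDNA.
4. If it persists, reverse transcribe without TSO, bead-purify the RNA:cDNA hybrids without heating, then switch with fresh enzyme. Expect lower yield.

Run a no-RNA control alongside, and compare products after PCR, before tag cutting. A short band there confirms an oligo-only reaction. If it also appears without reverse transcriptase, suspect oligo carryover into PCR or contaminated reagents.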